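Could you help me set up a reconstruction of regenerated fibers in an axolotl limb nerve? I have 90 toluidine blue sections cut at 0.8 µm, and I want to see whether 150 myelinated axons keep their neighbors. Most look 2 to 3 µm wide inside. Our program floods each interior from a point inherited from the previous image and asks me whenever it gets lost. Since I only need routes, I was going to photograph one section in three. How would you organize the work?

Plan on photographing all 90. Such narrow interiors span few pixels, so a little wandering, shape change or misalignment makes the inherited seed miss. With wider gaps, misses per image climb faster than the image count drops, and your plan could mean nearly half again as many corrections. Comparing an assumed tilt with the axon's radius gives false reassurance, because axons are not straight, regular tubes.

1. Measure inner areas on one section and calculate d = 2√(area/π). If many diameters are under 4 µm, keep the 0.8 µm spacing. Using 1.6 µm saves photography at the price of more corrections.

2. Choose a magnification that gives about ten pixels across an axon, and expect more handwork below that. Align the images and leave them in grayscale, since binarizing can open gaps in the myelin that let fills escape.

3. Before dropping any sections, trace a short stretch using all of them, then every second, then every third. Follow the same axons each time, including the smallest in their true proportion.

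4. Compare total stops over that same length. Budget the full job as axons × images × stops per axon per image at the chosen spacing. If you lack a pilot at the wider spacings, multiply the 0.8 µm total by about 1.35 for every second section or 1.45 for every third.

5. Propagate each axon through the series, drawing a circle by hand wherever the interior is too small to fill.

6. Look for errors that caused no stop, including jumps in paths, abrupt area changes and traces that follow pale gaps between sheaths. Express area changes as percentages of each axon's mean, and expect the smallest axons to fluctuate most.

Those multipliers have a narrow basis, cover only 0.8 to 2.4 µm, and describe interruptions rather than hours. Your pilot will show how well they suit axolotl tissue.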